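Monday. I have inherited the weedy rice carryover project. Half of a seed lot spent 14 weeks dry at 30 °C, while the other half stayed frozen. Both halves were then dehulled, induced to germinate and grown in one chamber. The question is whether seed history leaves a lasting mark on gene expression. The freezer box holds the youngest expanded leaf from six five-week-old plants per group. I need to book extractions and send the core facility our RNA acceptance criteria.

The warm storage makes me pause. If I were extracting from imbibed, ungerminated seeds, I would allow for the afterripened group having an RNA Integrity Number (RIN) about two units below the dormant group, even with perfect germination. Early imbibition does not close that gap. RNA quality would then be confounded with treatment, and I would have to ask the core to accept values near 6.

But these tubes contain leaves from five-week-old plants. The suspected causes of the gap are damage to RNA held in the dry seed and the breakdown of stored transcripts as germination approaches. The RNA in a young leaf was made weeks after either event. I have no grounds for carrying a seed estimate over to this tissue.

I will therefore request the ordinary minimum RIN of 7 and standard poly(A) libraries. Each extraction batch will contain plants from both groups. If a leaf sample scores poorly, I will look for thawing or RNase contamination and extract it again. The bookings can go in today.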